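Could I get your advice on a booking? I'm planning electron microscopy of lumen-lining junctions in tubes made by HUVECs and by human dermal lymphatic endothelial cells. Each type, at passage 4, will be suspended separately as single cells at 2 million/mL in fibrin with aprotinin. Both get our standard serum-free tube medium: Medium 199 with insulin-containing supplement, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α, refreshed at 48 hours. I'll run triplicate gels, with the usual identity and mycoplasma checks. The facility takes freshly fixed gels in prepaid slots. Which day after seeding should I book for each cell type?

The right day depends on when each cell type has open lumens bounded by neighbouring cells. Single cells first form vacuoles, then extend and join, so fixing in the first day or two could give you cavities with few junctions. At 2 million per mL, HUVECs should be close enough to make multicellular tubes by about day three.

I wouldn't worry much about losing the gel. Endothelial cells can dissolve fibrin, but aprotinin restrains plasmin while sparing the membrane metalloproteinases that clear space for lumens. Nor should delivery of the factors hold things up. Fibrin binds FGF-2 without inactivating it, small proteins penetrate these gels within hours, and your 48-hour change should cover the following two days.

What gives me pause is whether the lymphatic cells can use what reaches them. IL-3, SCF and SDF-1α with FGF-2 and insulin is a combination tailored to blood endothelium. Lymphatic cells can respond to some of these, particularly FGF-2, but their survival and sprouting lean heavily on VEGF-C acting through VEGFR-3. Once they leave their growth medium, you supply no VEGF, serum or supporting cells, and because they are cultured separately they get nothing from the HUVECs. They may form tubes anyway, but there is a substantial risk that they stay rounded or die. In that case a later slot would not help, all three gels would fail together, and the identity and mycoplasma checks would have given no warning.

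Book day four for the HUVECs, which I am fairly confident will give you junction-lined lumens, and leave the lymphatic slot unpaid for now. First run one small lymphatic pilot in your medium, with and without VEGF-C, alongside HUVECs, and examine optical sections on days three to five for open lumens shared by several cells. Then book a fresh lymphatic run for whichever day and condition produces them. I can't give you a trustworthy date for those cells until you have seen that they make tubes at all.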